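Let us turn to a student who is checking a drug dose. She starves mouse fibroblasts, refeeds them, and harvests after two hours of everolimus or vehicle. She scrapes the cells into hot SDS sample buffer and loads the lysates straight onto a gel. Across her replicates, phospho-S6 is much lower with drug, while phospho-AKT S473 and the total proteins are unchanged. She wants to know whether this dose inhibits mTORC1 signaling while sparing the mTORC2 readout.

You would need caution if she were asking how much Rictor comes down with mTOR. Brief everolimus exposure can lower that recovery even when phospho-AKT holds, because a pulldown depends on associations surviving extraction.

But she loaded denatured whole lysate, and her question concerns signaling. Nothing she measures needs a complex to stay together. So she should proceed as usual, dividing each phosphoprotein by its total protein and comparing drug with vehicle. The ordinary reading is right: at this dose and time, everolimus suppresses mTORC1 output and spares AKT S473 phosphorylation.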